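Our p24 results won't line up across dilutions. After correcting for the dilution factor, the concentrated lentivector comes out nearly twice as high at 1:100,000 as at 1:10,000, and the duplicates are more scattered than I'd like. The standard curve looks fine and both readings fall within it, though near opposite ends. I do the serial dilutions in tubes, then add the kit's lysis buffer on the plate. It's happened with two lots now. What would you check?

My first suspect is the curve, since you're comparing its two least reliable regions. A small background error inflates the low reading, while flattening at the top can depress the high one. Back-calculate your existing standards using a four-parameter fit. If the end standards miss by more than about 20%, or the sample gap closes on refitting, that's probably it.

Next is carryover during dilution, which inflates later tubes. Change tips at every step, transfer at least 20 µL and mix thoroughly, using kit diluent or another protein-containing buffer in low-binding tubes.

Third, you're diluting intact particles, so clumps can transfer unevenly and lyse incompletely, which would also explain the scatter. Concentrated VSV-G vector can self-aggregate when serum is scarce, and dilution in plain buffer won't undo that. If your diluent contains serum, the higher dilutions have more of it per particle, so they may disperse better and read differently. Lyse an initial 1:10 or 1:100 dilution for the kit's full time, then dilute further, keeping the final detergent concentration matched to the standards.

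One plate should separate these. Run twofold steps from 1:10,000 to 1:160,000, lysed before and after dilution, with fresh tips throughout. Disagreement only at the ends implicates the curve, improvement only with early lysis implicates the particles, and agreement in both series suggests the original pipetting. If drift persists, spike in p24 standard and look for 80 to 120% recovery.

For these lots, about 1:30,000 should land mid-curve. Report the mean of neighboring dilutions that agree within 20%.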